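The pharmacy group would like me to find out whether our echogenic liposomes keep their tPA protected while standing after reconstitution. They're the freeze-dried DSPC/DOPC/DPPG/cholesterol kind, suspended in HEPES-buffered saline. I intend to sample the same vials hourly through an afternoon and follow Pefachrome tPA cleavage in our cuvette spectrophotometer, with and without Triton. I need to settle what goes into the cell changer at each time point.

Above all, I must add excess PAI-1 to an intact aliquot at every time point and measure what survives. Shielded tPA in these particles still turns over Pefachrome, so a detergent comparison alone would lump it with exposed enzyme and could hide the change I'm looking for.

That makes four cuvettes per sample. A gets buffer, B gets a twofold molar excess of PAI-1, C gets 0.5% Triton, and D gets Triton with PAI-1 afterwards. I'll do the treatments in equal volumes, five minutes apiece at room temperature, before diluting and recording initial rates at 405 nm. Free tPA gets the same set. I'll proceed once inhibited free tPA and D are both low, and read B's excess over that background as shielding.

Reports from different groups conflict on how much lysis raises the rate, so I'll compare A with T, which is C divided by free tPA's C/A. If T is plainly higher, my first attempt will be 100 × [1 − (A − B)/T], though that formula lacks validation. Otherwise I'll plot 100 × B/A against standing time, with the background 100 × D/C on the same axes.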